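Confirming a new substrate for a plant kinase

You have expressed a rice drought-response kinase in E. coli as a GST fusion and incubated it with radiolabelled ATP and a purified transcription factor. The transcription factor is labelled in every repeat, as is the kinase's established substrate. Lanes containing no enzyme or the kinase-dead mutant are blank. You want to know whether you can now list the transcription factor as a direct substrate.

The usual approach is to accept the band because the controls worked, but none of those controls separates the kinase from its tag. A GST preparation can label a protein that the untagged kinase does not, while treating its established substrate normally. The positive control proves only that the enzyme is active, and the dead mutant loses genuine and tag-enabled activity alike. Published work with the same fusion may share the fault.

The essential remedy is to remove GST and retest both substrates together.

1. Divide one preparation. Cleave half, remove the free GST and protease, and mock-treat the other half. Confirm complete cleavage and intact kinase on a stained gel.
2. Prepare a His- or FLAG-tagged version, ideally also one from another host.
3. Assay every form on both substrates with matched molar concentrations, reaction times and exposures.
4. Titrate each enzyme into its linear range. Subtract background and divide the transcription factor signal by the established substrate signal. This ratio cancels any general loss of activity.
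5. If another kinase is known to modify the site, titrate it alongside to judge efficiency. Also test the substrate in its native form, such as its usual complex.

Similar ratios across forms, with an inactive dead mutant, support direct phosphorylation in vitro, which you should report with its relative efficiency. If cleavage removes only the transcription factor band, report activity that depends on the tagged preparation. If both bands vanish, suspect damaged enzyme. Until you have checked, state that the GST-fusion preparation phosphorylated the protein and that tag independence is untested.

Evidence for this problem comes from one kinase, so its frequency is unknown. A blank lane means only that this assay detected nothing, and a positive lane does not establish a role in the plant.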